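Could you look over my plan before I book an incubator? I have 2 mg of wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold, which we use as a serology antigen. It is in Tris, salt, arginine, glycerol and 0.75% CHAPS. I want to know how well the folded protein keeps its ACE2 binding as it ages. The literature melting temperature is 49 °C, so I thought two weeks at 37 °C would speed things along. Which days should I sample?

Lower the incubator to about 25 °C. Your construct melts near 49 °C without detergent but near 37 °C in 0.75% CHAPS, so your plan would leave roughly half of it unfolded from the start.

If you can spare some protein, let its own melting curve set the final temperature. Record tryptophan fluorescence from 20 to 95 °C in your complete buffer and in a matching one without CHAPS. Plot the barycentric mean wavelength and take the steepest point of the first transition as the melting temperature. Incubate 10–12 °C below the value in your complete buffer, making sure the curve is still on its baseline there.

Sample on days 0, 1, 3 and 7, then at your two-week endpoint, and compare ACE2 binding with aliquots kept at −70 °C. An early fall suggests you need to go cooler.

CHAPS is the likely but unproven cause of the 12 °C gap, which your paired scans will test. Detergents stabilise some proteins and destabilise others, so scan again if you change either.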